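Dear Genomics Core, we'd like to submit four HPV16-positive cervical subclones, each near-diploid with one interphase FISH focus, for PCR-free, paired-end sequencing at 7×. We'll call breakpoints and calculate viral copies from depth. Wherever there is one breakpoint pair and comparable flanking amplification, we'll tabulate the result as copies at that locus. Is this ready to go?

Thank you for the outline. Your table joins two measurements with different reach: one counts everything, while the other locates only what leaves enough traces. Whatever is counted but not located ends up under the wrong heading.

Depth includes every viral genome, but breakpoint calling favours alternating virus-host arrays, whose junctions are repeated. A head-to-tail array of virus alone touches host DNA only twice, and probably for that reason can be missed at 7×. FISH may merge it with its neighbour. Your locus counts would then be too high, though probably only modestly where flanking amplification is comparable.

We can sequence as requested, but a subclone can meet all three of your criteria and still carry both arrangements. Please reserve cells from the same harvest for two further assays. One is a virus-probed Southern blot, with a non-cutter to detect episomes and a single cutter to separate 7.9 kb units from junction fragments. The junction fraction times total copies estimates the alternating array's content. The other is fiber-FISH with viral and flanking probes and a DNA counterstain, classifying about a hundred virus-positive fibers per subclone whether or not they carry flank. Until those are done, label the column "total copies per cell" and state that additional virus-only arrays are not excluded.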